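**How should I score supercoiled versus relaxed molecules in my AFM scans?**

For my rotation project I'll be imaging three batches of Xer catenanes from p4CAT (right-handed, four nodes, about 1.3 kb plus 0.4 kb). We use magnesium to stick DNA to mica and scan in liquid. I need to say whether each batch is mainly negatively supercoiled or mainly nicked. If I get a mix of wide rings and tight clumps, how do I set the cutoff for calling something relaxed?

**Best answer**

Make a nicked and a supercoiled reference before choosing any cutoff, because you don't yet know which side of it is relaxed. Your construct can give wider shapes when supercoiled and more clumps when nicked on magnesium-treated mica. One suggestion is that relaxed, entangled DNA gathers its crossings together to free the rest of the chain, but the cause isn't settled.

Start with one supercoiled prep in two tubes. Add nicking enzyme to one and only buffer to the other, incubate them together, and purify them the same way. Check on a gel that one is nicked and the other is still supercoiled. All this costs you is a digest and a few extra scans.

Give both the same deposition as your batches. About 5 ng in about 20 µl of 10 mM Tris with 25 mM MgCl₂, left for 5 minutes, gives more open molecules to trace, although you lose writhe and plenty will stay clumped. Rinse with 20 mM HEPES pH 7.4 containing 3 mM NiCl₂, and scan in that at 0.5–1 nm per pixel.

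Get a labmate to rename the files, then work through around 100 molecules per reference from three depositions. Count crossing regions and the branches leaving them to bin the shapes as open, taut, clustered, bow-tie or unclassified. Keep that apart from identifying the link, as a clump you can't trace still has a shape.

Now compare the distributions. If the supercoiled reference is clearly tighter, read openness as relaxation and compare each batch with the two references. If it's just as open or more open, you can try depositing for 30 minutes in the nickel buffer, which keeps more writhe. Unless that demonstrably separates your references, skip the cutoff and call the three batches from a gel with standards.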